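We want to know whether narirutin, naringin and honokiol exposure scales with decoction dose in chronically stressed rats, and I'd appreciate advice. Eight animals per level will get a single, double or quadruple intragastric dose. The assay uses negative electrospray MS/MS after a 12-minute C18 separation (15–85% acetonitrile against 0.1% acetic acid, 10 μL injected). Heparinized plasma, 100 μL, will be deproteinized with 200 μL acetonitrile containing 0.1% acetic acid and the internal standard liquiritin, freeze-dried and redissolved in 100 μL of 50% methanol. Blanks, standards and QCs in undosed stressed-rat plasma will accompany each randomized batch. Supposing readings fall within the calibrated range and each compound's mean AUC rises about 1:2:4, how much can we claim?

Your standards share the samples' stressed-rat plasma but lack the decoction's other constituents and metabolites. These could suppress ionization in a way that liquiritin, eluting elsewhere, would not correct. However, a constant bias cancels in dose ratios, and a dose-dependent one would have to mirror a real nonlinearity for all three compounds to manufacture 1:2:4. That is unlikely.

Liquiritin itself comes from licorice, so check the recipe. If licorice is present, absorbed liquiritin would inflate the internal standard signal and flatten the dose response, which a top-dose sample extracted without internal standard would reveal. Otherwise, this concern disappears.

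Narirutin and naringin are isomers sharing the 579 to 271 transition, so separate claims require separate peaks. A C18 gradient like yours can normally resolve them, and individual standards will confirm it.

You could claim approximately dose-proportional plasma exposure to the three parent compounds over this fourfold range, after one administration in stressed rats. Report dose-normalized AUCs and the log AUC versus log dose slope, which should be near 1, with its confidence interval. The claim would not extend to their conjugates, repeated dosing or unstressed animals.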